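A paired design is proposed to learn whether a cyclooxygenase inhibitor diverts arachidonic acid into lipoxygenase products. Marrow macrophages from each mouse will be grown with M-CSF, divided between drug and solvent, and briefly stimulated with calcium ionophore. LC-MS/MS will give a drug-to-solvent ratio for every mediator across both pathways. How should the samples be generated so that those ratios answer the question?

A hasty analysis would report no diversion for mediators that were too scarce to measure in either well. Each reading is cellular product plus background, so the ratio you want is (drug − blank)/(solvent − blank). As the product approaches zero, noise takes over that ratio, and pairing cannot rescue it.

You therefore need a stimulus that lifts both pathways well above blank. In M-CSF-derived C57BL/6J macrophages, 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours yields substantially more overall than 2.5 µM A23187 for 15 minutes. The advantage may come from prolonged activation, extra accumulation time or a suboptimal ionophore dose.

Because findings differ from lab to lab, establish the ranking before adding the drug. Split cells from three or more same-sex mice between the two stimuli, each at 15 minutes and 3 hours. Include matching vehicles, with 1% uninoculated broth for the medium, and measure cell-free blanks and viability.

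Choose ionophore if its highest blank-subtracted yield of your targets reaches the medium's highest with the cells alive. Otherwise, run every pair for 3 hours with one batch of conditioned medium.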